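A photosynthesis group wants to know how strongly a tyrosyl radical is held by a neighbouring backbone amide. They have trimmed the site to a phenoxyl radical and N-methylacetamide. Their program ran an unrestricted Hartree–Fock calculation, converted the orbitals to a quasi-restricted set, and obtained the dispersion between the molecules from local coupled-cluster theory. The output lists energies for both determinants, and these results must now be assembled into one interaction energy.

HFLD approximates binding as a Hartree–Fock interaction plus dispersion. Only dispersion requires restricted orbitals, and it barely depends on the reference. The first term can therefore be chosen independently, and reusing the quasi-restricted energy needlessly discards spin polarization. Unrestricted Hartree–Fock (UHF) is the better default, although for neutral radicals the gain may be negligible. With counterpoise correction, this gives

ΔE = E_UHF(complex) − E_UHF(radical) − E_UHF(amide) + E_disp.

Phenoxyl radicals can be strongly spin-contaminated, so inspect ⟨S²⟩ for radical and complex. If either exceeds roughly 0.95, also compute restricted totals and check against CCSD(T).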